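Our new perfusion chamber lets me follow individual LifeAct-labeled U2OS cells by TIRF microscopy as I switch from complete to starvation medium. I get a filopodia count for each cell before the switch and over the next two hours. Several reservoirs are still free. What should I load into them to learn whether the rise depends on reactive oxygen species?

Load starvation medium with 60 µg/mL catalase first, since stripping out extracellular H₂O₂ is the key test. In separate runs, perfuse complete medium containing 0.2 mM H₂O₂, and starvation medium containing 20 µM propyl gallate with or without catalase. Match ethanol, flow, and duration.

Don't rely on gallate as a blocker. It adds filopodia in starved U2OS cells, likely by working as a superoxide dismutase mimic that delivers more peroxide. Look for peroxide to reproduce the rise, and for catalase to blunt it and cancel gallate's extra filopodia. These effects aren't established under flow, so measure them against untreated runs.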